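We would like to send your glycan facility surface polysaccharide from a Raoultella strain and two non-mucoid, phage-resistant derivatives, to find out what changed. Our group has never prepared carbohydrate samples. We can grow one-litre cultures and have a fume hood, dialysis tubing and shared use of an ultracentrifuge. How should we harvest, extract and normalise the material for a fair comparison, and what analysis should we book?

Book monosaccharide composition, including uronic acids, and SEC for all three strains, plus proton NMR on the parent. The mutants may simply make little capsule, so save linkage analysis and 2D NMR until we find an altered polymer.

Grow three independent cultures per strain, starting with 250 ml each, to early stationary phase in defined glucose medium, since yeast extract contributes mannan. Include a medium blank. Record OD and take a measured sample for dry weight. Spin at 12,000 g for 30 minutes and keep the filtered supernatants, because mutants may shed their polymer.

Resuspend the unwashed cells in water and stir with an equal volume of 90% phenol at 65 °C for 30 minutes in the hood, wearing phenol-resistant gloves and eye protection. Cool, spin in compatible tubes and dialyse the aqueous phase against water for three days. Treat with DNase and RNase, then proteinase K. Ultracentrifuge at 100,000 g for four hours to pellet most LPS, then dialyse the supernatant again. Save the pellets for a silver-stained gel, as LPS changes also cause resistance. Precipitate the culture supernatants with three volumes of cold ethanol, redissolve and dialyse.

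Normalise to starting cell dry weight, because comparing equal weights of extract would hide capsule loss. Send all fractions frozen with their volumes recorded, even those that look empty, aiming for 5 to 10 mg from the parent.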